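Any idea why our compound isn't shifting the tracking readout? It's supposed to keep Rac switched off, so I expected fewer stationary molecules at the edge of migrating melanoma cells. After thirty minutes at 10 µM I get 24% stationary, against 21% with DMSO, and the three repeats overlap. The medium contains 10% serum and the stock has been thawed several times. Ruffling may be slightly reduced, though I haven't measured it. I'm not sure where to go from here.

My best bet is that the compound isn't inhibiting much Rac under these conditions, although your tracking readout could also be missing a real effect. With overlapping repeats, 24% against 21% is no detectable change.

Start with exposure. Serum can bind much of a hydrophobic compound, and repeatedly opened DMSO stocks take up water, which encourages precipitation. Make a fresh stock, freeze single-use aliquots and treat in 0.5 to 1% serum, with a matched vehicle control. Check the dose against its cellular potency too. NSC23766, for example, is usually used at 50 to 100 µM and only blocks some GEFs. Also look up your line's genotype, since some melanomas carry fast-cycling RAC1 P29S, which may escape a GEF blocker.

The next possibility is that stationary doesn't mean active. Rac can stop at adhesions or while bound to regulators, and inactive Rac is extracted from the membrane by RhoGDI. Inhibition could therefore reduce the number of molecules you see while barely changing the percentage that stop. In your existing movies, count landings and stops per area per second within about 2 µm of the edge, normalized to expression. Separate protruding from quiet edges, because picking healthy protrusions selects for the cells that responded least.

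The quickest way to distinguish these is to measure ruffling before doing more tracking. Try fresh compound at 3, 10 and 30 µM, solubility permitting, in low and full serum. Film the same cells before and thirty minutes after treatment, every five seconds for five minutes, and make kymographs. Confirm the best condition with a PAK-PBD pull-down or G-LISA, lysing quickly on ice because Rac hydrolyzes its GTP fast.

If Rac-GTP falls but tracking stays flat, compare wild-type with Q61L Rac to see whether your readout responds to activity at all. If Rac-GTP doesn't fall, try EHT 1864 as a comparison inhibitor, or Rac1 knockdown to confirm that the ruffling depends on Rac1.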